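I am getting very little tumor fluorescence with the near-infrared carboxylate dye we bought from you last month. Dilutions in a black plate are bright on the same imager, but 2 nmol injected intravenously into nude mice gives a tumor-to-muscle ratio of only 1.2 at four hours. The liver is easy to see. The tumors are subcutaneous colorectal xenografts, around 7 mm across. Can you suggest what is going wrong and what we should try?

Most likely the dye is fine but has nothing to hold it in the tumor. The carboxylate form is untargeted, and your bright plate and visible liver suggest that it reaches the circulation and is cleared. It also won't label an antibody or peptide without activation.

I would try these in order:

- Check for an earlier window. Image three mice before injection and at 5, 15, 30 and 60 minutes, then 4 and 24 hours. Early contrast that fades indicates washout. More dye usually raises muscle signal too.
- Reduce background. Cover the liver with black material and, for excitation below about 700 nm, feed alfalfa-free chow for one to two weeks. Comparing excised tumor and muscle will show whether background is hiding uptake.
- Switch to a targeted conjugate, the likeliest fix. Use the NHS ester to label an antibody, such as cetuximab if your line expresses EGFR. Aim for one to two dyes per antibody, since heavier labeling increases liver uptake. Remove free dye, inject 50 to 100 µg, and image at 24, 48 and 72 hours alongside an isotype control.

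If you only need to locate tumors, labeled albumin or a long-circulating PEG conjugate imaged at 24 hours is simpler. Should that also fail, check sections for necrosis and poor vascularity.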